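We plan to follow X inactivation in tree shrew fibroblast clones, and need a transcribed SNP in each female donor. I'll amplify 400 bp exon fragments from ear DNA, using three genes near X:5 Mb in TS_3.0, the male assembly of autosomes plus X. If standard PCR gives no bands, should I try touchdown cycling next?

Your only evidence that females carry these exons is their address in a male genome that lists no Y. When a source contains material for which the catalogue has no heading, that material can be filed under another. Here the donor's Y reads went into the assembly too. Primers against them could give blank lanes in every female, and you would blame the cycling for a missing template.

An assembly without a Y can hold megabases of it inside X or an autosome, and in TS_3.0, X:4.54–6.14 Mb has male-only coverage. So next, run your primers on a few animals of each sex, with an autosomal control. Bands in males alone point to Y. To choose replacements, plot local DNA depth by sex, normalised to autosomes. Female depth below about 30% of male depth marks candidate Y, but some Y escapes that cutoff, so pick genes where females have about twice the male depth.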